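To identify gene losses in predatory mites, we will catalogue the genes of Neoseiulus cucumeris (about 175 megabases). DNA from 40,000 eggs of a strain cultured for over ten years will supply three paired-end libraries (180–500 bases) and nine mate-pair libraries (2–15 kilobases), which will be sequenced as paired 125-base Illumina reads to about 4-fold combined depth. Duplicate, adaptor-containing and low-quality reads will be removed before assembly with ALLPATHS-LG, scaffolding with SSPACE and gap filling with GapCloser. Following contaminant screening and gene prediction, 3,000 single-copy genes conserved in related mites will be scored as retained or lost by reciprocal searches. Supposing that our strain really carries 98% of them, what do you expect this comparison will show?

Following the DNA through each step, the eggs are a good start: they limit prey contamination, and long culture probably reduces heterozygosity, so neither should hide many genes. The serious risk is how little sequence reaches the assembler. Four-fold combined depth is only about 700 Mb across twelve libraries. Even perfectly random sampling would leave about 2% of bases unread, in gaps scattered through many genes.

Each subsequent step makes that worse. Mate-pair preparation produces duplicates and junction-containing reads, so cleaning removes real coverage along with the artefacts. ALLPATHS-LG builds its contigs mainly from the short-fragment libraries, which would supply only about 1-fold if the libraries were sequenced equally, whereas it is designed for roughly 45-fold from fragments and a similar amount from jumping libraries. Its error correction treats rare k-mers as mistakes, and here most true k-mers will be rare. SSPACE can only link contigs that exist, and GapCloser cannot supply sequence that was never read. Gene prediction and reciprocal searches then turn missing or broken genes into apparent losses. Short reads would recover most conserved genes in a genome this compact at adequate depth, but missing just 2% would already double your apparent losses, and the shortfall here will be far greater.

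I expect the assembly either to fail outright or to yield a small, badly fragmented fraction of the genome. Instead of about 2,940 retained and 60 lost, the comparison would probably score most of the 3,000 as lost, nearly all falsely, although the exact number is unpredictable. Sequence to roughly 100-fold combined depth (about 17.5 Gb), with around half from overlapping fragment pairs, and check completeness before scoring. Then confirm each candidate loss against the raw reads and, where possible, an intact syntenic region.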